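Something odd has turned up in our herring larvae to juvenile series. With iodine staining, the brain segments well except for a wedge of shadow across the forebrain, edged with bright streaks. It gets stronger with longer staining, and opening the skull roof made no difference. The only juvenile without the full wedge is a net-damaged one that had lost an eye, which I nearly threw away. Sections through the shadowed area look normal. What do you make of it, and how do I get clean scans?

The eyes are almost certainly casting the shadow, most likely their lenses. These take up a great deal of iodine, so rays passing through both are hardened or almost entirely absorbed, which reconstructs as a dark wedge with bright streaks. That explains why longer staining worsens it, opening the skull did nothing and the sections look normal. Keep the damaged fish, because it's your best evidence.

To confirm it, scan an affected juvenile, remove both lenses and rescan at the same settings. Make a small incision at the corneal margin, cut the ligament and muscle holding the lens, and lift it out, leaving the eye cup so the optic nerve and brain are undisturbed. If the wedge goes, you also have your fix. If it persists, stained retina may be contributing, so remove the eyes. Cut the optic nerves close behind the globes with fine scissors, without pulling, as traction can tear the brain. For future fish, photograph and measure the eyes, then remove the lenses after fixation and before staining. The skull can stay closed, since regularly replaced stain should reach brains this small within days.

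For specimens that must stay intact, or larvae too small to dissect, mount the head with one eye directly above the other along the rotation axis. No ray then crosses both, and the streaks fall mostly in slices outside the brain. Low-melting agarose or a foam cradle will hold the position, and even a partial tilt helps if the body won't fit sideways. I'd try this before dissecting the whole series.

With either approach, use the shortest stain that reaches the centre of the brain. For juveniles, try 70 to 90 kV with 0.5 to 1 mm aluminium and a longer exposure, aiming for at least 10 to 20% transmission through the eyes. Overstained fish can be cleared in 1 to 2% sodium thiosulphate, washed thoroughly and restained more briefly.

Beam hardening correction may rescue your milder existing scans, but it can't recover signal that never reached the detector. Rescan any where the wedge hides the forebrain boundary, because the artefact grows with the eyes and could pass for a developmental trend in forebrain volume.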